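A quick look at a leaf cell can put a green-tagged protein in the wrong membrane. Chloroplasts have a glow of their own that can form a convincing green outline, even though their best-known emission is red. Untagged cells, imaged identically, expose the mistake.

Users imaging the springs of jumping insects face something similar. Both the rubbery protein resilin and the cuticle around it shine blue, so measuring everything blue tends to inflate the resilin, and a stain is needed to separate them. Each time, a channel named after one thing is collecting two.

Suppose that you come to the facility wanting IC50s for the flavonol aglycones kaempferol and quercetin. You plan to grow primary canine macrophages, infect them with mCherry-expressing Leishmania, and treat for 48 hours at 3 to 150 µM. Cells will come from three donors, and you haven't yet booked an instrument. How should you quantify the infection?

Your red channel could also collect two things, with drug-laden host cells supplying the extra light as chloroplasts and cuticle do. You would then overestimate survival and underrate both compounds. Unlike those natural backgrounds, this one would grow with dose, so an untreated control cannot reveal it.

Related flavonols obscure tdTomato in macrophages at tens of micromolar, probably by spectral overlap, and the background can outlast washing and blank correction. For your compounds and mCherry this remains a suspicion, but we advise booking the brightfield microscope. Prepare chamber slides, stain with Diff-Quik, and derive IC50s from amastigote counts in 200–500 macrophages per culture. If you also want plate readings, first test every concentration on uninfected cells, washed identically, and exclude any that raises their signal beyond vehicle scatter.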